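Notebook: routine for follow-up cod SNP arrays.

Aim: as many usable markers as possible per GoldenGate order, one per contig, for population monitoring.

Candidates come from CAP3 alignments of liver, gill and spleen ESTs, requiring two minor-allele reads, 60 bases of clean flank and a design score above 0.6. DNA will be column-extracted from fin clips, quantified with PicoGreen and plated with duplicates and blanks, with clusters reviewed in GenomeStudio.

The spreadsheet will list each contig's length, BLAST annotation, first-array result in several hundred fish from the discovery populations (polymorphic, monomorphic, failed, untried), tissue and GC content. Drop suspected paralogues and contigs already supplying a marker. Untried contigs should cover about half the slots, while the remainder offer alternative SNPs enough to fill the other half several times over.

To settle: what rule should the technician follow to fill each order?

Untried contigs carry no adverse evidence and should convert at roughly the first array's rate, provided their candidates are of similar quality. The real choice concerns the other half of each order, where plentiful alternatives allow a preference between failed and monomorphic contigs.

A monomorphic contig can look safer because its assay worked. However, an allele seen twice in a modest EST sample should usually reappear among several hundred fish from the same populations, so rarity and population mismatch are weak explanations. Its absence points instead to faulty reads, duplicated clones carrying an error, or related transcripts assembled together. Other candidates in that contig often depend on those same reads and may be equally false. Dropping suspected paralogues removes only the recognizable cases, and a good design score does not establish that a variant exists.

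A failed assay says much less about whether the variation is real. The oligonucleotides are designed from spliced transcripts but must work on genomic DNA, where an intron can interrupt an apparently clean flank. An unseen variant beneath an oligonucleotide can also spoil genotyping. Both faults are local, so a distant SNP gets a largely fresh chance, although genes with many short exons may fail again. Poor DNA is an unlikely explanation, since it would affect many markers in the same fish. Tissue, annotation and length offer only indirect guidance, while GC content is partly reflected in the design score.

After the stated exclusions, the technician should take one SNP from every untried contig, then fill the remaining slots from failed contigs, using monomorphic contigs only if those run out. For each retry, the choice should be the highest-scoring candidate well clear of the failed site, with 200 bases as a rough guide. Confidence in this order is moderate, since repeat failure remains possible, but the risk of buying another false variant from a monomorphic contig appears greater.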